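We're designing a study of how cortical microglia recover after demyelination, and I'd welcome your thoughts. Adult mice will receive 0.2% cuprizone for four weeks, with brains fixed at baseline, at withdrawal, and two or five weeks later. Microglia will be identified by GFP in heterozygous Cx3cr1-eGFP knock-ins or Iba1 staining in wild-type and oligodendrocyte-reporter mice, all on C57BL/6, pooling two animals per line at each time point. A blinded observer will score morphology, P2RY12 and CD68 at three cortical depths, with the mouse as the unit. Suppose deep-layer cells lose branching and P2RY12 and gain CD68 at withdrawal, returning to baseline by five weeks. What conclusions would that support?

The timescales come first. A mouse eating roughly 3 g of chow takes in about 6 mg of cuprizone daily, and four weeks is enough for substantial cortical oligodendrocyte loss. Microglia change shape within hours and marker abundance over days, while debris clearance and remyelination take weeks. Sampling at withdrawal and 14 and 35 days later can therefore capture a response and its resolution, although the true peak could fall between samples.

Pooling the lines deserves consideration, because the knock-ins have only one functional Cx3cr1 copy, and GFP and Iba1 outline fine processes somewhat differently. However, each line supplies two of the six mice at every time point, so a constant difference adds scatter without creating a time course. Even a knock-in response 30% weaker than the others would reduce the pooled change by only about 10%. For the knock-ins to generate the pattern alone, their change would have to be three times the pooled value while the other four mice stayed flat, which would be obvious in values plotted by line.

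Losing P2RY12 could also make cells hard to find, or reflect incoming monocytes. Identification here rests on GFP or Iba1, both of which persist in reactive microglia. Monocytes would have to form a sizeable share of the scored cells to explain the shift, whereas cuprizone largely spares the blood-brain barrier and the cortical response is mainly resident.

The result would support a transient reactive state in deep cortical microglia, with increased lysosomal content consistent with debris clearance, that returns to baseline on these three measures within five weeks of withdrawal. It would be depth-selective if the superficial layers changed less in the same mice. It would not establish that the same individual cells recovered, that their gene expression and function fully normalised, or that they helped or hindered remyelination.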